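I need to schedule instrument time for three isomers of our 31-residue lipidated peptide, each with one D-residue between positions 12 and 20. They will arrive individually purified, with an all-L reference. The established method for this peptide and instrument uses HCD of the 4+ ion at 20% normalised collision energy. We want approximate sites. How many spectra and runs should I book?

Dilution of the signal by all-L peptide needn't concern me, since each isomer is purified.

Replicates only help if the chosen setting produces a difference to measure, and good fragmentation doesn't guarantee one. With this peptide, isolating 3+ loses the site information for reasons unknown, so a schedule built on it would be wasted. But the method specifies 4+, and all three sites lie in the central stretch where that precursor works. I needn't book a charge comparison.

I'll allow five runs of about twenty spectra: three isomers and the usual two independent references, which should agree. Then I'll normalise to summed matched intensity and find each isomer's strongest significant gain among doubly charged y ions. That cleavage lies about one or two bonds C-terminal to the D-residue, giving me a window of about three residues to report.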